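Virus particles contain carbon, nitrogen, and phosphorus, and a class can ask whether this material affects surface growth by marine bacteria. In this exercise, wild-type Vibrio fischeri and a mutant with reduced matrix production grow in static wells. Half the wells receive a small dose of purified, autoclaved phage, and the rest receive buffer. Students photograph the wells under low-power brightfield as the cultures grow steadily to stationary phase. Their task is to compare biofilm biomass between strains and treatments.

The choice of analysis depends on what can produce a dark object. Where phage causes extensive lysis, strains short of matrix may form broad aggregates that inflate their biofilm scores, and an infected matrix-null control is needed to define exclusions. Autoclaved phage cannot infect or lyse cells. These cultures undergo no such wave of killing, so the standard measurement is appropriate.

Begin by correcting each image for uneven lighting. Invert it so that dense growth appears bright, subtract the background, and smooth away pixel noise. Use cell-free wells, including some containing the supplement, to place a threshold just above the noise. The same threshold must serve for every well. Biomass, in arbitrary units, is the sum of the corrected intensities of all pixels above it.

Objects should be retained however large they grow, as discarding them would penalize whichever strain builds the biggest colonies. Students should inspect several masks against the original photographs, then plot biomass over time with the variation among replicate cultures.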